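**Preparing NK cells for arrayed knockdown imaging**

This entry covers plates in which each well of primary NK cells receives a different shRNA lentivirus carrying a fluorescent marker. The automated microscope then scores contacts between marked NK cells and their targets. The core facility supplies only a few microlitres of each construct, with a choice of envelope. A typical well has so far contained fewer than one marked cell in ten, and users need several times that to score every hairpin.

Transduce in medium thickened to 3 centipoise (cP). Normal medium is about 0.8 cP, and correcting this can increase marking around fivefold or more, which extra vector seldom achieves. Steps 2 and 3 deserve the most care.

1. Request the baboon endogenous virus (BaEV) envelope. NK cells have many receptors for it and few for VSV-G, which thickening barely helps. Titre on NK cells, since HEK293T values undersell BaEV.
2. Calibrate a 3% stock of roughly 56 kDa methylcellulose in basal medium, because viscosity varies with grade and is nonlinear in concentration. Run water and 0.1–0.8% dilutions through a capillary viscometer at 37°C. Calculate cP as 0.69 × sample time / water time, and interpolate log viscosity against concentration to locate 3 cP.
3. Calculate stock volume as final volume × target concentration / stock concentration. Include the liquid arriving with cells and vector, or the well will be too thin. Do not add extra, because the benefit declines beyond the optimum.
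4. Mix 100,000 cells expanded for a week with vector, stock, medium and 100 U/mL IL-2, making 200 µL per well of a 96-well plate. Leave out LentiBOOST and similar products, which bring no further gain.
5. Wash with warm medium after 24 hours and continue the culture. A second day of exposure does not improve marking.
6. Before committing the whole array, test a control hairpin in plain medium and at several viscosities around 3 cP, using the same donors and plates. Repeat at lower vector doses, since saturated wells mask improvement.
7. Assess viability, percentage marked and total live marked cells around day nine, because transferred protein inflates earlier counts. Confirm that control cells still kill targets.
8. If nothing improves, verify the final viscosity and receptor expression, as the effect appears to need both.

Toxicity is not expected, but the method rests on limited in vitro work. Keep an unthickened control on each plate.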